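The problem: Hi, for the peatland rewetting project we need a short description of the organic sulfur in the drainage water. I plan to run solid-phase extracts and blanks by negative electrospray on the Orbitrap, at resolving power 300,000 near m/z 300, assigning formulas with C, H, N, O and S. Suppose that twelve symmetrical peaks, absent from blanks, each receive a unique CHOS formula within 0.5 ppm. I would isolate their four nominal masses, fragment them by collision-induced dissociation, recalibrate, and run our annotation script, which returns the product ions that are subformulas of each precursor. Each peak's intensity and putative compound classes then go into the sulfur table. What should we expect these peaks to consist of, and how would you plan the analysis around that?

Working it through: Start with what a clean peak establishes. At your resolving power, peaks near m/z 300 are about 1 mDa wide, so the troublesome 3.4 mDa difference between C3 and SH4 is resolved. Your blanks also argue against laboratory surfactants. But each formula is unique only among the five elements you allowed. Could something else fit inside that 1 mDa? Replacing H3O3S with C2N2P changes the mass by just 0.4 mDa. A quarter share of that ion would leave the peak symmetrical and move it only about 0.3 ppm. Drainage water can carry organic phosphorus, chlorine and fluorine, so I would expect that some peaks may hide other compositions as well as isomers, although I cannot say how many.

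Your script would erase the evidence, because a fragment containing those elements can never be a CHOS subformula. Keep the acquisition, recalibrate on CO2 and water losses, and retain unassigned peaks. Before filtering, subtract every measured product mass from every precursor mass in its window. Match the differences, starting at about 0.2 mDa tolerance, against a broad loss list that includes HPO3, H3PO4, HCl and HF. Run decoy losses too, since neighbors fragment together and will produce chance matches.

Where phosphorus or halogen losses recur above chance, repeat the assignment with those elements and flag the peak as possibly mixed or misassigned, without crediting its whole intensity to sulfur. List the others with relative signals and putative classes, noting that a peak which barely fragments remains untested.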